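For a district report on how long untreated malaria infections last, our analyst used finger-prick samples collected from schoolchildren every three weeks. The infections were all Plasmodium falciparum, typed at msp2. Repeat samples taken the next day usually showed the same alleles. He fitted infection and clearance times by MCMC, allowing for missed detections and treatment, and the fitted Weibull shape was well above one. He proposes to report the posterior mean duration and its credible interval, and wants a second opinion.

Report the mean and credible interval as proposed. The main reason to distrust such an estimate arises when the parasite can relapse from the liver with the same genotype. In vivax malaria typed at one locus, a model can explain a long infection as a chain of short episodes, and it tends to do so. Duration and time to relapse then both come out too low, and the duration is best treated as a lower bound.

These children had falciparum, which forms no dormant liver stages. The model therefore has no relapses with which to link short episodes, and this kind of fit generally recovers falciparum duration. It can still run low when detectability is poor or the Weibull shape is small, but the next-day samples and the fitted shape point to neither problem.

After the ordinary convergence checks, he can describe the result as the mean time an untreated infection remains detectable by genotyping, with uncertainty on both sides. There is no reason to relabel it as a minimum.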